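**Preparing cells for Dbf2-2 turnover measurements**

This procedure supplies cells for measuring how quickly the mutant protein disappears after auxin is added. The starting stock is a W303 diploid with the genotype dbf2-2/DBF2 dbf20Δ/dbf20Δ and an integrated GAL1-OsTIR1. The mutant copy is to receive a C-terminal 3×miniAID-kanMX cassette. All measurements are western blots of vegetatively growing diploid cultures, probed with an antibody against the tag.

A hasty reading of the genotype would call for an unnecessary suppressor. One or three miniAID repeats kill uninduced cells when dbf2-2 is their only source of this kinase activity, and those cells need CDC14-TAB6-1 first. This diploid retains wild-type DBF2.

1. Transform directly and select with G418 at 25°C, because the wild-type copy supports growth.
2. Sequence the tagged locus, because the cassette can enter either homolog.
3. Add galactose, then auxin, and blot a time course, because continued growth cannot tell you whether the tagged protein has gone.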